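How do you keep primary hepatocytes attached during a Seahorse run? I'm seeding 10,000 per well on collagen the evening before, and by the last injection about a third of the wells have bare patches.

I'd fix the coating first, since mixing strips weakly attached cells. Use fresh rat tail collagen I at 5 to 10 µg/cm² for an hour, then rinse off the acid. Seed cells that are over 85% viable, with a Percoll cleanup if needed, and change the medium after three to four hours. Your 10,000 is near confluence in a 96-well plate, so try 6,000 to 8,000, as crowded hepatocytes peel off in sheets. Wash by hand with warm medium, always leaving about 30 µl behind.

Check the wells just before the run. Gaps already there point to washing, whereas later losses call for shorter mixes and only three cycles per injection. Titrate FCCP too, because ATP-depleted cells round up, and exclude bare wells from the analysis.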